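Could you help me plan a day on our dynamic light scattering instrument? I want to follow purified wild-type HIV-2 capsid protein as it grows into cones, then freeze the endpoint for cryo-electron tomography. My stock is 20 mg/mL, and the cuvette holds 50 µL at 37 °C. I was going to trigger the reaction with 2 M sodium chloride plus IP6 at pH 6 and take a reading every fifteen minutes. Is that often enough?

A scattering trace shows growth only if the protein assembles, and for HIV-2 capsid protein that depends on the anion. Your NaCl trace will probably stay flat, as it would at 3 M, despite the IP6. With glutamate, growth starts within seconds to minutes, so plan the day this way.

1. Prepare filtered buffer to give final concentrations of 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6. Set it to pH 7.0 for cones and tubes. Your pH 6 suits HIV-1 cones but would fill these tomograms mostly with spheres.
2. Measure buffer alone, and enter its viscosity for sizing.
3. Add 13 µL of protein to 37 µL of that mixture and record continuously. Sizes become unreliable once it turns cloudy.
4. If the rise is too quick to follow, lower glutamate to about 0.7 M.
5. After an hour, examine a stained grid before freezing, because aggregates scatter too.

Reports from different groups conflict, so spend one cuvette on NaCl at pH 7.0 to test this with your isolate.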